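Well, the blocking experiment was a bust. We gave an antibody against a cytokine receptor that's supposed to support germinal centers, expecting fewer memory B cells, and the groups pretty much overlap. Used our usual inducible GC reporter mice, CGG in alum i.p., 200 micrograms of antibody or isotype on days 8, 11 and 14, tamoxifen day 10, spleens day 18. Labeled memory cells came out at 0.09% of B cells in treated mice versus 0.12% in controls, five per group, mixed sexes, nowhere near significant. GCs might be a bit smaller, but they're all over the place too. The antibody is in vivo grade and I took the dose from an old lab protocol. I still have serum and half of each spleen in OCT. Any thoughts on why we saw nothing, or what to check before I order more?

My best bet is that the experiment couldn't resolve a modest effect. Your treated mean is 25% lower, and five mixed-sex mice with variable GCs could easily hide that, or something larger. You also don't yet know that the antibody blocked, so I'd hold the order and check these in turn.

1. Look at the noise. Plot each mouse by sex, calculate cells per spleen, and get a confidence interval for the difference. Check raw event counts and the labeled fraction of GC cells, since a single tamoxifen dose can label unevenly. Serum anti-CGG IgG will flag poor immunizations, which happen with i.p. injections.

2. Test whether blockade was adequate. Confirm that the clone blocks in vivo, since the grade mainly describes purity and endotoxin. Measure remaining antibody in serum and, if it is a rat or hamster antibody, look for a mouse response against it. Better still, see whether treated serum inhibits cytokine signaling in fresh cells, using phospho-STAT if appropriate. Poor inhibition would argue for more frequent dosing, a higher dose or another clone.

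3. Consider the timing. Tamoxifen came only two days after the first antibody dose, so many labeled cells may have left before GCs were affected. Start blockade around day 6 and label on days 12 and 14.

4. Check what you're counting. If your driver is S1pr2-CreERT2, it can also label activated B cells that become memory outside GCs, even with later tamoxifen, diluting a GC effect. This may not hold in your system, so if you stained IgM and IgD, reanalyze switched and unswitched cells separately. Switched cells are a purer but incomplete sample of GC output. Fuller separation takes a division-history reporter.

5. Allow for memory not tracking GC size. Losing a GC-supporting signal can favor exit, so smaller GCs can still yield similar numbers. Compare labeled memory with labeled GC cells in each mouse, and stain the OCT spleens for IgD and GL7, measuring GC area blind at several levels.

If the serum blocks or GCs are smaller, repeat with one sex or sex-balanced blocks, IgM and IgD staining, and a few anti-CD40L mice as a positive control for GC disruption. Add an antigen probe as a secondary readout, since gating on it can favor GC-independent cells. Set group size from your observed variance. If blockade is good and GCs are unchanged, the receptor may be dispensable here, and I'd test that genetically before buying more.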